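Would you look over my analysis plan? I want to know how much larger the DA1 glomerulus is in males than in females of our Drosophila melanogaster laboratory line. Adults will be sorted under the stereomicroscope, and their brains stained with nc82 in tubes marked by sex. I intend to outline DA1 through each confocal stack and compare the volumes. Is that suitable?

Yes, go ahead. Concentrating on glomeruli misses the strongest evidence when you are trying to work out the sex of an unlabelled brain. For that, you would inspect the protocerebral arch, ring, lateral junction and pars intercerebralis. Your tubes already give you the sex, and your question is about DA1 itself, whose size protocerebral shape cannot supply. Have the files coded, trace DA1 with the same boundary rules in every stack, and multiply the summed areas by the slice spacing. Then restore the labels and compare the male and female volumes.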